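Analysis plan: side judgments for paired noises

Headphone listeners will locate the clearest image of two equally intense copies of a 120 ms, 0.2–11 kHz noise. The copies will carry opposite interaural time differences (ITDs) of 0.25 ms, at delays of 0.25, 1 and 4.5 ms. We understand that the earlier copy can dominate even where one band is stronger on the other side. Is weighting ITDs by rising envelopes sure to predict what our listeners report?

For these stimuli, the weighting predicts the direction of the overlap's bias, but it does not give perceived angle. Emphasis on rises is the likely mechanism, though adaptation or delayed inhibition could also be responsible.

We will calculate level differences over the entire spectrum, since one band can indicate the wrong side. For the two longer delays, we will read the shift and skew of ITD histograms weighted toward moments when both ears' within-band envelopes rise. We will register side predictions only: the lag at 0.25 ms, and mostly the lead at 1 and 4.5 ms.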